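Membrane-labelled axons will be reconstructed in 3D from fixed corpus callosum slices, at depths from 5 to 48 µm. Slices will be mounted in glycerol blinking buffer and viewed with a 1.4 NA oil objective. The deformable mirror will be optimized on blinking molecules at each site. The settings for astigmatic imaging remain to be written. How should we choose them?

This protocol asks one optical code to work over a wide depth range. Index mismatch introduces more aberration the farther in one focuses, and whatever escapes correction can erode the code's sensitivity.

In these slices, residual higher-order spherical aberration will suppress ellipticity. The loss depends strongly on numerical aperture, but an amplitude suited to the shallowest axons could turn the deepest into flattened, disconnected strips. Specify an amplitude that increases with depth, as follows.

1. Measure wx − wy against z near the coverslip.
2. Simulate spots throughout the range with your own optics and buffer, refocusing and subtracting only the mirror's corrected modes.
3. Fit them with your localization software, and tabulate the astigmatism that preserves the measured curve.
4. At each site, measure depth, correct, and add the tabulated value.
5. Confirm that axons appear hollow and line up between overlapping planes.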